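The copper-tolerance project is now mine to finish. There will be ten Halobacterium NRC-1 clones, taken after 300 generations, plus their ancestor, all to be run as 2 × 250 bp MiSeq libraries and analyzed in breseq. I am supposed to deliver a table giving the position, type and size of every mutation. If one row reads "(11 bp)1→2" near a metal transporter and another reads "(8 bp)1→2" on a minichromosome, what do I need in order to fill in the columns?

In this organism, a breseq row showing only a short duplication can be an entire insertion sequence, a kilobase or more long. Many of these elements duplicate a few bases of target when they land, and that repeat can be all the row displays. It happens on the main chromosome and on a minichromosome, so neither location reassures me. Copying 11 and 8 into the size column could leave me wrong by about a hundredfold. Slippage makes true short duplications as well, which means I need to see the DNA at each site.

First I will strike out everything found in the ancestor. Then I will label all surviving 1→2 calls of about 8–11 bp "probable insertion." That default matters most, because nothing in the row will prompt anyone to look again.

Each locus needs a pair of flanking primers. I want 19–22 bases and 40–60% GC, with no dimers, no substantial secondary structure and no run of one base beyond 3. BLAST must show at most 13 bp of identity off target.

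I will set up 50 μl reactions using AmpliTaq Gold 360 Master Mix plus GC enhancer, following the package insert, and load 10 μl of each on 1% agarose. Beforehand I should write down the product length predicted by the reference. A band about a kilobase above it points to an element, while a simple duplication will sit at essentially the predicted position.

Finally I will purify the products for Sanger sequencing, to get the element's identity and its flanking repeat. Anything several kilobases long may be only partly resolved, and I will say so in its row.

So both rows go into the draft as probable insertions, and I will fill their size cells from the gel and the traces.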